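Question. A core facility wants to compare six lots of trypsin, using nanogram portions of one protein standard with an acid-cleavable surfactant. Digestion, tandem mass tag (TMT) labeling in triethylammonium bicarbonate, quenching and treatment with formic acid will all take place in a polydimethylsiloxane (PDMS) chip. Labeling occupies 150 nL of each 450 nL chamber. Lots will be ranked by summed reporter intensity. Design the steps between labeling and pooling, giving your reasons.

Model answer. The ranking assumes that every chamber delivers its contents equally well, after chemistry that was developed for a different container. A reaction's good record in tubes says little about how it behaves against another polymer, and in fine channels even a little gas can divert flow.

The obvious borrowed step here is quenching with hydroxylamine. When formic acid follows it inside PDMS, bubbles can appear and channels can darken. Decomposition of hydroxylamine by acid is a proposed explanation, though unproven. An obstructed chamber would give a low total, and a good lot of trypsin could be rejected.

The design should therefore quench with Tris, which avoids the problem even with this buffer and 5% formic acid. Add 50 nL of 200 mM Tris, pH 8, to reach 50 mM. Shake for one hour, since mixing alone can take 20 minutes and would outlast the familiar 15-minute quench. In a spare chamber, add unlabeled peptide at this point, and lengthen the quench if it picks up tags. Add 200 nL of 10% formic acid to the Tris-quenched samples, for a total of 400 nL, and hold at 40 °C for 55 minutes to cleave the surfactant before pooling.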